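A treatment can wreck much of a specimen and still leave the small feature that an assay detects.

Formalin kills bacteria and reacts with amino groups in certain loose capsules, yet polyclonal antibodies can still bind. Staining the cells live to spare the capsule can give weaker, erratic signals, probably because it washes off.

Boiling and digestion destroy a protein, yet the supposedly delicate mark of ubiquitin on cysteine can still be identified by mass spectrometry, given abundant material and no reducing agent. Only some marked fragments need remain.

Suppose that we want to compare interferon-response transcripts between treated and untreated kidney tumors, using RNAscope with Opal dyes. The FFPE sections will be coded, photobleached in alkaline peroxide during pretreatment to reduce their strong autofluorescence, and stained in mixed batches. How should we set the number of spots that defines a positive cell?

Any threshold will inherit the decision to shield the probes by bleaching first. Like the fixed capsule and the marked fragments, assembled amplification trees remain detectable after harsh treatment. And like live staining, the cautious option loses signal, here probably because alkali degrades RNA before hybridization. Weak expressers might fall to zero, where no threshold could recover them. Bleach between amplification and detection instead, verifying the counts because the evidence is only qualitative.

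1. Pretreat normally, retaining the kit's peroxide block, then hybridize and apply AMP1–3.
2. Rinse in PBS. Bleach on a white lightbox for 30 minutes in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS.
3. Rinse thoroughly in sterile deionized water and wash buffer before the first HRP reagent and dye.
4. Confirm that PPIB positive control counts match unbleached neighbours, then set the threshold above the dapB negative control.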